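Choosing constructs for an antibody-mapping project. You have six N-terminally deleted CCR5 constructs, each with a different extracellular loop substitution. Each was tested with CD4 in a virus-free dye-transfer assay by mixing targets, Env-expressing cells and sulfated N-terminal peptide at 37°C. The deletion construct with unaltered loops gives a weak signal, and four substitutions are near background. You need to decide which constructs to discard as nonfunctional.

Discard nothing yet. Immediate incubation at 37°C can hide usable activity, probably because Env decays before it engages the shortened receptor. That engagement seems to need hours with peptide already bound, so precooling cells and supplying peptide near the end will not help.

1. Determine each receptor's warmest fusion-blocking temperature, testing deletions with peptide. Expect about 27°C. The 18°C appropriate for your intact reference would slow their engagement.
2. Include 200 μM peptide from first cell contact, and hold each receptor at its temperature for two hours.
3. Leave the peptide in, give two hours at 37°C, and image. Confirm arrest by adding saturating gp41 inhibitor to spare wells before warming; dyes should stay separate.
4. Score F = fused / (fused + unfused targets contacting effectors). Subtract each construct's peptide-free F, divide by intact CCR5's F, and multiply by 100.

Before rejecting a construct, check surface expression, since twofold differences can matter, and try longer holds, since this timing has little support across systems. A passing construct may still work inefficiently at body temperature.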